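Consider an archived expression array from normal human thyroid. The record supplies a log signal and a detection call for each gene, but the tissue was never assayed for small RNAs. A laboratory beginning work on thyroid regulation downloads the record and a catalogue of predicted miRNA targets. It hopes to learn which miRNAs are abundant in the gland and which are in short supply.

The array can suggest an answer only to the first question. An abundant miRNA can depress its targets enough to be noticed. It does not follow that the highest targets belong to the rarest miRNAs: within one profile, families with raised targets are not detectably scarcer than families with unshifted targets.

A likely explanation is that many unshifted families are already too scarce to repress measurably, leaving no repression to relieve. Raised sets also tend to have longer, GC-poorer 3′UTRs, so their elevation may belong to the genes. That causal link is unproven, and small abundance differences remain possible.

Proceed as follows.

1. Retain genes called present. Where calls are missing, retain those above the median signal.
2. Assign targets using conserved seed matches, such as those in TargetScan.
3. Combine miRNAs into seed families and keep those with more than 50 expressed targets.
4. Pool all expressed predicted targets to form the background.
5. Test each family for lower log expression with a one-sided Wilcoxon rank sum test and a one-sided Welch t-test.
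6. Compute the ranked ratio, which is the number of targets below the background median divided by the number above it.
7. Select families at p < 0.1 in each test, and a similar number with the highest ratios. Shortlist those selected at least twice.
8. Report all other families together as showing no detected repression, however high their targets lie.

Check the shortlist using random target sets and a second thyroid profile, and compare 3′UTR length and GC content among lowered, unshifted and raised sets. If miRNAs are later measured, compare each shifted group with the unshifted group separately, because an overall correlation can arise entirely from the lowered one.

Expect some false leads and some missed abundant miRNAs. The screen cannot distinguish family members or detect repression that acts only on translation.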